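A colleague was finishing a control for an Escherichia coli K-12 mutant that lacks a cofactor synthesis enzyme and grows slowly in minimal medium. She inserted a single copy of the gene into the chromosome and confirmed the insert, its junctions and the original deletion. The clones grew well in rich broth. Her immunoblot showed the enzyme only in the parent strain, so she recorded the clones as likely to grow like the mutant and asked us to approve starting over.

These clones should be kept, because they may well grow like the parent. A small supply of enzyme can meet the cell's demand while staying below an antibody's detection limit. The parent's strong band does not show that such a supply would be seen. She should choose two or three verified clones now, grow them in minimal medium with the parent and mutant on three separate occasions, and report them all. The amount required here is unmeasured, but reproducible growth close to the parent's would establish rescue even with blank lanes.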